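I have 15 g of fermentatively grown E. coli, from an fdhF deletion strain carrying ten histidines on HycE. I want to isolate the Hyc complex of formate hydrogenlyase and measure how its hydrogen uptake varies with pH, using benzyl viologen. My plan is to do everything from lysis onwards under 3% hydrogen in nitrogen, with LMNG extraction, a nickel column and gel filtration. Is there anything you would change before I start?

Your plan is right, so go ahead in the chamber. Purifying this enzyme under hydrogen is a problem when the aim is to study bound FdhF, because that subunit is almost entirely lost. Your strain makes no FdhF, and hydrogen uptake with viologen does not need it. Working in air would gain you nothing and would cost most of the activity.

Lyse in degassed 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Clear at 4,000g for 15 minutes, then collect membranes at 100,000g for one hour in sealed tubes. Extract for an hour with 0.5% LMNG, and keep 0.005% in later buffers. Load and wash the nickel resin with 50 mM imidazole, expecting elution at about 70–300 mM. Gel-filter without imidazole and keep the earlier main species, which includes HycC and HycD.

Measure initial rates in sealed, hydrogen-saturated cuvettes, holding temperature and viologen concentration constant. Use buffers with overlapping pH ranges, subtract enzyme-free blanks, and divide each rate by the amount of protein.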